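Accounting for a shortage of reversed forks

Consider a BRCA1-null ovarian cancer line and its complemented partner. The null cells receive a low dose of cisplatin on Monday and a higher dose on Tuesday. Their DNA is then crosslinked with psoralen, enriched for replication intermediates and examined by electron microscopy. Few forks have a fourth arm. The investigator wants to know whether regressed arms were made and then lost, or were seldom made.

It is tempting to add mirin and treat every recovered fork as one saved from MRE11. However, MRE11 also acts on the competing pathway, in which PRIMPOL reprimes and leaves gaps. Mirin suppresses detectable gaps and may divert forks into reversal, so either explanation can produce a rescue. Degradation and formation need separate measurements.

1. Test degradation with fibers. Under matching treatments, label with IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, with and without mirin. Measure IdU tracts on two-color fibers against untreated controls. Null cells given only Tuesday's dose are the positive control and should lose roughly a third of their tract length unless mirin is present.

2. Test formation where reversed forks are protected. Prepare four microscopy samples, all without mirin: null and complemented cells, each given either both doses or Tuesday's alone. The complemented pair matters most, since degradation cannot readily explain a decline there. These cells adapt more weakly, so replicate enough to detect a relative drop of about a third.

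3. Score internal single-stranded gaps on daughter arms in every sample, leaving out gaps at the junction. Repriming can roughly double the share of gapped forks. Confirm gaps by S1 nuclease shortening of fibers. If you add mirin samples and that share falls, the inhibitor is doing more than protecting regressed arms.

4. Test the cause. PRIMPOL depletion should restore degradation in twice-dosed null cells, while overexpression in complemented cells should increase gaps and reduce reversal.

Low reversal and short tracts, both corrected by mirin, support degradation. Low reversal with intact tracts, more gaps and a decline in the complemented cells supports suppressed formation, even when mirin restores the count.

This reasoning rests on few cell lines, and mirin might prevent gap enlargement rather than redirect forks. Fibers also miss short resection, so intact tracts rule out only extensive loss.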